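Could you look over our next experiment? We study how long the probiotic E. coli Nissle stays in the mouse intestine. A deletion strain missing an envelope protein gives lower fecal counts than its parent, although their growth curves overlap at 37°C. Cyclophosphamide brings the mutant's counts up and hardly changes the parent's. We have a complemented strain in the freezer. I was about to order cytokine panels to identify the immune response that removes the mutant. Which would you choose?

Hold the order and first grow all three strains at 36, 37, 38 and 39°C. A mouse runs from roughly 36.5°C by day to nearly 38°C at night, and a strain that copes at 37°C can stall one degree higher. Because cyclophosphamide can take about a degree off body temperature, it could help your mutant selectively without any cytokine being involved.

Run liquid curves and agar dilution spots three independent times, using a calibrated probe to confirm that filled central and edge wells are within 0.2°C of target. Plot mutant growth rate divided by parent growth rate, and look for a decline that complementation repairs.

Then log core temperatures in drug and vehicle groups through both light and dark phases. If the mutant does relatively better at the treated animals' temperatures, add a treated group warmed to control values. Losing the rescue points to heat sensitivity. Keeping it points to immunity or another drug effect, including changes to the intestinal lining or resident bacteria.

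This concern rests on limited fungal evidence, so let your own measurements decide whether it applies to Nissle.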